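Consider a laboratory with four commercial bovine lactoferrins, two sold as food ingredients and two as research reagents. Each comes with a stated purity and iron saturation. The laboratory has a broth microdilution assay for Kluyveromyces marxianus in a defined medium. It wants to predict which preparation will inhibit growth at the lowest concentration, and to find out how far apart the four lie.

Ranking by purity times the fraction of empty iron sites can miss an order of magnitude. Provisionally expect fragment-rich, low-iron material to have a minimum inhibitory concentration (MIC) 8- to 16-fold below that of intact protein, even if the intact protein carries less iron. Some fragments are probably much more antifungal than their parent, so source and iron status must be varied separately.

1. Profile every lot by SDS-PAGE at about 2 and 100 μg per lane. The heavy load exposes minor fragments. Look near 15, 20–30 and 50–60 kDa, and confirm by MALDI-TOF. Base your prediction on this profile, since research grades can also contain fragments.
2. Divide each product into three portions. Leave one untreated. Deplete another by dialysis against pH 3 citrate and then water, for a day each. Load the third with ferric nitrilotriacetate at two irons per protein, then dialyse it.
3. Remeasure protein, because dilution during dialysis mimics lost potency. Measure iron by ICP-MS. Percent saturation equals 100 × moles of iron / (2 × moles of lactoferrin).
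4. Assay all twelve portions together with one medium and endpoint. Go up to about 1,024 μg/ml to accommodate weak products.
5. Compare treatments within a product for the iron effect, and compare depleted products for the source effect. A single twofold difference is inconclusive.

A powder's activity may survive dialysis yet vanish on iron loading. Neither observation excludes fragments, which can be retained in the bag. Iron also makes lactoferrin resist proteolysis, which may limit peptide release during incubation. Assess any drug synergy separately, as it can persist after loading.

The expected gap rests on few products, and the fragment explanation is correlational. Check it by assaying size fractions or a controlled digest of intact protein. Do not assume that the results extend to foods, iron-rich media or moulds.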